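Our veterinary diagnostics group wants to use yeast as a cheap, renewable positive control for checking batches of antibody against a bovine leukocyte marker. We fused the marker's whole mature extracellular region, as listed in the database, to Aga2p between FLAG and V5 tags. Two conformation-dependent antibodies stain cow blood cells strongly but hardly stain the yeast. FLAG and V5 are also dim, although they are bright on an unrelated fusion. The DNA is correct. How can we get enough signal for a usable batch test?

The usual first move is to add more antibody or a brighter secondary, but dim FLAG and V5 say that little antigen is on the surface. Check where your insert ends before deciding that yeast cannot fold it. Database boundaries mark the membrane, and they can take in a short hydrophobic stretch beyond the folded domain. Such a stretch behaves like a native signal peptide left in place, lowering both tags and nearly wiping out conformational staining. Aggregation inside the cell is the suspected cause.

Map hydrophobic residues onto a predicted structure. If a cluster lies outside the fold, make a version that stops before it, perhaps at an exon junction. Keep structural cysteines and every epitope that your batch test must cover.

Run both versions through three independent inductions, setting voltages on the unrelated fusion. For each tag and antibody, calculate the original's geometric mean divided by the shortened version's. Low ratios throughout favor the shorter construct. This effect is documented for only one protein, and rescue may be partial if your fold is also unstable.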